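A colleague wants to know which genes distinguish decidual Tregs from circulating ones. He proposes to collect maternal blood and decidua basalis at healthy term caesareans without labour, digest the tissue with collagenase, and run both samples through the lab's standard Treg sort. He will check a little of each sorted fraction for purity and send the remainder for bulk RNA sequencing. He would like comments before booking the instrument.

A quick result could present the profile of CD127-low decidual Tregs as that of all decidual Tregs. In collagenase digests of human term decidua, some Tregs express CD127, and the standard CD25-high CD127-low sort excludes those over its threshold. The size of that loss isn't established, and his purity check cannot detect it because it examines only the cells he kept.

Outcomes differ among laboratories, so I recommend building a gate comparison into the plan.

1. Reserve an aliquot of digest before any sorting. Stain it for viability, CD3, CD4, CD25, CD26 and CD127.
2. Fix and permeabilise it, then stain for FOXP3 and Helios. These provide the reference identity, but the need for fixation rules them out for the live sort.
3. Among CD4+ T cells that were viable at staining, count every cell positive for both factors, regardless of its other markers.
4. Set a single CD25-high threshold. From it, draw one gate on CD127-low cells and another on CD26-low cells. CD26 is useful here because decidual conventional cells express it and Tregs are low for it.
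5. Calculate each gate's purity as its double-positive cells divided by all its cells.
6. Calculate each gate's recovery as its double-positive cells divided by the count from step 3. This is the most important addition, as nothing in his proposal measures the missing cells.
7. Plan on CD25-high CD26-low for the live decidual sort, with no exclusion on CD127 or PD-1, and confirm or revise that choice from steps 5 and 6.
8. Sort blood Tregs as CD25-high CD127-low, as usual.

He should describe the CD26-low fraction as Treg-enriched, since roughly four cells in five can be expected to have both factors and the remainder will also contribute RNA. My advice is to book an analyser session now and schedule the sequencing sorts after it.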